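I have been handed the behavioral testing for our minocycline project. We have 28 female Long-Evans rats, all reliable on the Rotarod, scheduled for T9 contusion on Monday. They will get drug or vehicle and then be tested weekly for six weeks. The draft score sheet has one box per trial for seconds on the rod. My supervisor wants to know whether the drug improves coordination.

One box cannot distinguish "couldn't" from "wouldn't." Perhaps a third or more won't try, and their zeros would blur any benefit. I'll add an attempt column and fix the rules today. T9 injury spares the forelimbs, so trying means gripping and working to stay up, judged blind. Trying and dropping immediately earns 0 s. Not trying earns a health check, rest and two retries, then a blank. I'll average attempts, tabulate refusals per arm, and see whether zeroing them changes the answer. My definition isn't validated, so a blinded colleague will recode the footage.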